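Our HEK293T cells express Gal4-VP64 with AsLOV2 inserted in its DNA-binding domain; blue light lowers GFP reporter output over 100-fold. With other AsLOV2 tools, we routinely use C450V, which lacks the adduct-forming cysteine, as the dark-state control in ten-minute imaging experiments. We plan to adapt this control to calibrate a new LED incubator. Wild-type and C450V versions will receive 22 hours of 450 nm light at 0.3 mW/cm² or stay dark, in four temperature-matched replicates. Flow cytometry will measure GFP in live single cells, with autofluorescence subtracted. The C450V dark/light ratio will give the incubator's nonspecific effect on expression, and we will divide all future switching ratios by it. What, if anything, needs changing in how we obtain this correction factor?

I need the C450V ratio to contain everything the incubator does to GFP output except switching through the LOV domain. The exposure is 0.3 mW/cm² for 79,200 seconds, or about 24 J/cm². That could stress cells through medium photochemistry or bleach some GFP, but those effects belong in the correction. Temperature is matched, and live gating and background subtraction handle dead cells and autofluorescence.

What happens to a photon absorbed by C450V itself? The mutant cannot form the cysteine adduct, but it still binds FMN, which still reaches its excited triplet state. With a flavin cross-section of roughly 5 × 10⁻¹⁷ cm² and about 7 × 10¹⁴ photons per cm² per second, each molecule is excited around twice a minute, or a few thousand times over the run.

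Without the cysteine, that excited flavin can accept an electron from nearby residues or cellular reductants and become the neutral semiquinone. This protonates N5, just as adduct formation does, so it can drive the same conformational change. It can also generate singlet oxygen and damage the protein holding it. Either route could reduce Gal4 activity specifically in this construct, though some labs find residual switching in C450V and others do not.

Does our ten-minute experience exclude that? It doesn't, because this exposure is 132 times longer, uses a different effector and integrates transcription throughout. I don't know how large the response would be, but a switch with a 100-fold range needs only partial conversion to halve its output. I would then call that twofold drop nonspecific and report every true 100-fold switch as 50-fold. Replicates would simply reproduce the bias, and C450V alone could not reveal it.

The reference therefore needs to have no flavin-binding domain. I'll obtain the correction factor from Gal4-VP64 without the AsLOV2 insertion, using the same reporter, medium, 22-hour exposure and four replicates. I'll also adjust its expression to give dark GFP levels near those of the wild-type switch, so that reporter saturation cannot hide a nonspecific loss. That construct's dark/light ratio will be the divisor.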